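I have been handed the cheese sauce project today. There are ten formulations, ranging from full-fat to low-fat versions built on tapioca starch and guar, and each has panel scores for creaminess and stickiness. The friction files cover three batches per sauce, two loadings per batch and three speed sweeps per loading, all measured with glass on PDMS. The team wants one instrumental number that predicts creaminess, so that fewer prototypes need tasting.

Before correlating anything, I need to decide what counts as a repeat. One averaged curve per sauce would be convenient, but the sauce keeps changing under heat and shear. The thickened ones may lose friction fastest. If I drop sweep 1 as running-in, I could erase much of the contrast with full-fat sauce, and pooling everything would weaken it. Any predictor would inherit that loss. I will therefore carry all three sweeps through separately.

First, I will confirm from the logs that load, temperature, speed program and rest times were identical, since sweep numbers are only comparable after equal treatment.

Second, for each sauce, speed v and sweep k, I will calculate mean μ_k(v) = Σ_j μ_jk(v)/6, where j runs over the six loadings, along with the standard deviation. Claims about recipes must rest on the three independent batches.

Third, I will plot all sauces against log speed, giving each sweep its own panel. I will locate the boundary peak, the minimum and the fast region where viscosity matters, and compare sauces within panels. I must keep the slow end, where the low-fat recipes may differ most.

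Fourth, I will compute (μ₁ − μ₃)/μ₁ at the peak for every loading and see whether it depends on the recipe.

Fifth, I will check the pin records. If friction starts high again with fresh sauce on cleaned, used pins, permanent wear is not the explanation. If only new pins show a drop, conditioning is likely and I can reasonably exclude that sweep.

Only then will I correlate the panel scores with friction at every speed, sweep by sweep. A later sweep might predict creaminess best, as none is established as the best model of the mouth. With ten related sauces, no saliva and so many correlations, an impressive coefficient could be luck. I will name both the sweep and the speed of my candidate, and test it on new sauces before it replaces any tasting.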